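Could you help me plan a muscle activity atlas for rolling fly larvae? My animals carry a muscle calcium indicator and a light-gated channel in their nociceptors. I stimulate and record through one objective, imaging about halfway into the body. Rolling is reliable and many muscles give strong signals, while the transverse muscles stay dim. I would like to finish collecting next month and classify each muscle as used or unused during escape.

Add a second trigger before you classify anything. A larva rolls toward its nociceptive input, so your arrangement will show the near muscles contracting into the bend roughly four times in five. Muscles that brighten elsewhere in the cycle could look unused, and the transverse group may brighten near the stretched side.

Keep your current animals for recruitment timing. Alongside them, prepare larvae in which you can activate Goro command neurons, which lie downstream and can provide both contracting and relaxing views. If that stock is unavailable, allow about six rolls for each relaxing view.

Film at about 60 frames per second. Tally visible phase separately from rotation direction before excluding any movie, because directions can balance while phases do not. Build one map per view, requiring both brightening and shortening for an active call. For now, label the transverse muscles "undetected in the visible phase."

The evidence for this ratio is narrow, so use your first session with each trigger to measure its yield, then schedule the remaining work.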